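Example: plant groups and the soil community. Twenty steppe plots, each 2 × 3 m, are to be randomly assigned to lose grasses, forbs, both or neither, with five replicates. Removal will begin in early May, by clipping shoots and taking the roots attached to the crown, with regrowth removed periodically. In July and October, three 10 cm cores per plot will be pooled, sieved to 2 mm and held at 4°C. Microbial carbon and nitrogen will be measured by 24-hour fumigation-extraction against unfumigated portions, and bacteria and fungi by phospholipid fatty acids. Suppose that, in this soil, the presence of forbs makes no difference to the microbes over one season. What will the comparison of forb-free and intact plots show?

Neither of your readouts is strictly microbial. Chloroform releases carbon and nitrogen from any living cell, including fine roots that pass a 2 mm sieve, and the unfumigated portion does not correct for that. Plant membranes also contain the fungal markers 18:2ω6,9 and 18:1ω9. Fewer live roots in forb-free plots could therefore look like fewer microbes.

The question is how much root gets through. As a rough estimate, suppose forbs contribute 1 to 2 mg of root per gram of topsoil, a fifth passes the sieve, and 5% of its carbon becomes extractable on fumigation. That adds about 5 to 10 μg of carbon per gram, against a microbial flush of perhaps 150 to 300. A difference of a few percent would be hard to resolve with five plots per treatment, and grass roots growing into the gaps would shrink it. You would need several times that carryover to produce a convincing false effect. The fungal markers are more exposed, while bacterial markers are largely unaffected.

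Removal also leaves severed roots to decay, which could briefly feed microbes. However, you are taking the crowns and attached roots, the remainder joins a large existing pool of dead roots, and the sharpest flush should be over by July.

I would expect no clear difference between forb-free and intact plots in microbial carbon, nitrogen or bacterial and fungal fatty acids at either date. Pick visible roots from the sieved soil before storage, and check for root carryover before interpreting a small drop confined to the plant-shared fungal markers.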